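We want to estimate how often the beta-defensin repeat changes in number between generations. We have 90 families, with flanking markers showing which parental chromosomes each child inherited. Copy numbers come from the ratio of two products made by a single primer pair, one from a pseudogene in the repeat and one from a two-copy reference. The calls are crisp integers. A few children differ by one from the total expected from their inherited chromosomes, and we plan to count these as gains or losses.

Start with what generates a call. Each amplifiable copy contributes one unit, so the call is C = N − D, where N is the true count and D counts copies silenced by primer-site variants. Pseudogenes are particularly prone to these. D is a whole number fixed in the DNA, so clustering and replication cannot expose it.

Between generations, then, ΔC = ΔN − ΔD. Gaining or losing a silent copy changes N and D together and goes unseen. Conversely, gene conversion that spreads or repairs the variant changes C without changing N. Your rate therefore describes changes in amplifiable copies.

Before estimating the true rate, retype parents and children, including apparently consistent families, by multiplex ligation-dependent probe amplification or about three paralog ratio tests with non-overlapping primer sites and different references. Tabulate signed differences, and investigate any assay reading one low before averaging. Count events from calls on which independent markers agree.

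How much this matters depends on your primers and families, so measure it. Meanwhile, record calls as "4 detected, 5 not excluded."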